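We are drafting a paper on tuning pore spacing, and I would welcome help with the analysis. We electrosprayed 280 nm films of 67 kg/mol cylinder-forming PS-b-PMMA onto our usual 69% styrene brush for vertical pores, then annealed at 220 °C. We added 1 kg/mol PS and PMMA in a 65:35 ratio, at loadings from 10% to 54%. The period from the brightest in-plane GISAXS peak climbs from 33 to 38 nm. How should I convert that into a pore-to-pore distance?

Hold off on the conversion, because your heavily loaded films probably contain cylinders running parallel to the wafer. Your brush was chosen for neat copolymer. Abundant short chains are thought to crowd the substrate and change what is favored there: lying cylinders let PS matrix and PS additive cover the styrene-rich surface, outweighing the loss of PMMA contact. On this brush, it is lamellar blends that tend to stand.

Assuming your copolymer is 70% PS, your highest loading has 0.46 × 0.70 + 0.54 × 0.65 = 0.67 total PS, so well-ordered cylinders are plausible.

Reopen the patterns in order of loading and follow the original primary reflection, q*, even where it weakens. See whether the brightest in-plane peak ends up near (√3/2)q*. Your ratio of 38/33 is about 1.15, just what reorientation alone would produce. Calculate the cylinder spacing as 4π/(√3q*) using the tracked value.

Finally, take cross-sectional SEM images down to the brush. This behavior is established only for a narrow set of conditions, so let those images decide whether the paper can claim vertical pores.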